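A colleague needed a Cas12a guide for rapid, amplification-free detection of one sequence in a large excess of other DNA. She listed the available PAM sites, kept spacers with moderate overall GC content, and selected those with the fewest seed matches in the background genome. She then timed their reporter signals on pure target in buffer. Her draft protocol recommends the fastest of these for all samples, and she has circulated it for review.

The draft may name a guide that wins in buffer and falls behind in every real sample. None of its selection steps measures how strongly the other DNA delays the search.

That delay arises at decoys, which combine a PAM with a matching seed. Counting them is reasonable but incomplete, because the enzyme's stay at each one also matters. With decoy frequency held equal, one guide may be barely hindered while another takes several times longer. If the genome is AT-rich, minimizing the count also steers the choice toward GC-rich seeds, which can be more inhibited.

The most valuable revision is to return to the full candidate list and score the seeds. She should take the eight spacer bases nearest the PAM, on the guide strand, and record the fractions that are purine, GC and uracil. Her whole-spacer filter cannot reveal these. Candidates with about five purines or more should lead, with lower GC deciding among them. Adenine should account for most of the low GC content, since seeds dominated by pyrimidines, and by uracil in particular, tend to be the most affected. Her counts remain useful afterward, especially for flagging abundant repeats.

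She should then set up triplicates for each finalist with and without target-free background DNA at the concentration her samples will have. From every trace she should subtract the appropriate no-target control and find the time at which fluorescence reaches half its plateau. The protocol should report r = (half-time with background) / (half-time without background) as the measure of robustness. Since her aim is speed, it should recommend the guide with the lowest half-time with background.

The revised text should also admit that composition is a rough guide with exceptions and an unproven mechanism. It was worked out for AsCas12a with nanomolar target in random DNA. For another ortholog, a biased genome or much less target, her own measurements must decide.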